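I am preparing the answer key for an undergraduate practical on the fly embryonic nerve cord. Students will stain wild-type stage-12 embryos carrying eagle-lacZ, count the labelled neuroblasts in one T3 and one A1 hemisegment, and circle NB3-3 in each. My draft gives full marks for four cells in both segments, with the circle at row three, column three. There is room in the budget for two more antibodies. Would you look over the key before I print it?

Your key would penalise a student who counted correctly. The answers are five for T3 and four for A1. The thorax has an extra Eagle-positive neuroblast at row three, column three, so your T3 circle also surrounds the wrong stem cell.

Both that cell and NB3-3 express the reporter, so buy anti-Msh to tell them apart and anti-Deadpan to distinguish neuroblasts from progeny. Then give the class these instructions:

1. Find NB6-4 and NB7-3 at the back of the hemisegment. Count both, including the glial precursor NB6-4 in A1, and set them aside.
2. Circle the remaining Eagle-positive neuroblast with no Msh. It is NB3-3.
3. In T3, mark its immediate medial neighbour, which has both Eagle and Msh, as the extra cell.
4. Label the doubly positive cell lateral to NB3-3 as NB2-4 in both segments.

The name NB3-4 for the extra cell is provisional and is used differently on other maps, so ask for markers beside names. Award full marks for five and four, with both circles on Msh-negative cells.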